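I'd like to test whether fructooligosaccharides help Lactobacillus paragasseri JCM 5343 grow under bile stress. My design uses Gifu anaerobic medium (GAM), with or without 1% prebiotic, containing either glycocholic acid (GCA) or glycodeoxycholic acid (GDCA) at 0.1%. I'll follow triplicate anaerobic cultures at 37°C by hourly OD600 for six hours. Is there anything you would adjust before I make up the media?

Keep GCA at 0.1%, but plan on 0.05% GDCA. Experience suggests, without firm proof, that 0.1% gradually solidifies GAM, which could distort the apparent prebiotic benefit. Beforehand, incubate 0, 0.05% and 0.1% GDCA and your GCA medium, with and without cells and prebiotic, tilting hourly for six hours. Choose a GDCA dose that stays fluid both with and without prebiotic, and report it, noting any difference from GCA. If you need 0.1% and it thickens, compare growth on MRS agar with and without prebiotic after five anaerobic days at 37°C.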